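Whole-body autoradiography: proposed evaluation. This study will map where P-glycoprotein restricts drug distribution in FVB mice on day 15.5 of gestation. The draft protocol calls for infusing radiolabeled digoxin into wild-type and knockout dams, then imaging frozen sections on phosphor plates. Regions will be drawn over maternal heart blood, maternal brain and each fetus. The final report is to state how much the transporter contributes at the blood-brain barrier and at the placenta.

Most analysts would normalize each region to maternal blood and treat a bright knockout brain as proof that the tracer works everywhere. We will not make that inference. In late-gestation FVB mice, loss of P-glycoprotein increases digoxin's brain-to-plasma ratio approximately fortyfold while leaving its fetal-to-maternal plasma ratio nearly unchanged. Fetal images depend on that same placental passage, so they risk making an effective pump look absent.

Digoxin images will therefore support the brain conclusion only. The placental endpoint will come from a separate paclitaxel cohort, because deletion roughly triples that drug's fetal plasma ratio in this strain on day 15.5.

Knockout litters will have two knockout parents, since the barrier carries the fetal genotype. Beginning on day 13.5, both groups will receive Taxol, diluted in water to 3.51 mM paclitaxel, subcutaneously at 1.0 µL/h. After 48 hours, maternal and fetal plasma will be analyzed by an assay able to quantify 0.2 ng/mL. The placental contribution will be reported as the fold difference in fetal-to-maternal ratio between genotypes.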